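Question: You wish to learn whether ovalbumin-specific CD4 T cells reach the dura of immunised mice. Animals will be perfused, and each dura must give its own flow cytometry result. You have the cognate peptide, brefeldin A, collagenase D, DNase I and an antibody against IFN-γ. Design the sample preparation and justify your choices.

Model answer: The experiment needs both a disruptive preparation and a normal response from living cells. These conflict, because cells react to manipulation before measurement begins. In cotton, the bacteria used to deliver reporter genes also induce wound genes, so apparently normal promoter activity may reflect the delivery.

Here the disruption is digestion. If it comes first, T cells probably enter stimulation already stressed, and losing rare responders could suggest that they never reached the dura. Poorer viability in that order is an unquantified report from one laboratory, and the penalty with peptide is uncertain.

I would therefore stimulate the intact dura and digest afterwards. Each would receive about 1 µg/mL peptide with brefeldin A for four hours at 37°C, then 30 minutes in 2.5 mg/mL collagenase D and 125 µg/mL DNase I, before filtering and staining. Controls would include no-peptide samples and unprimed mice. Beforehand, I would try both orders on a few matched duras, where stimulating first should leave more live CD4 cells if the advantage holds.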